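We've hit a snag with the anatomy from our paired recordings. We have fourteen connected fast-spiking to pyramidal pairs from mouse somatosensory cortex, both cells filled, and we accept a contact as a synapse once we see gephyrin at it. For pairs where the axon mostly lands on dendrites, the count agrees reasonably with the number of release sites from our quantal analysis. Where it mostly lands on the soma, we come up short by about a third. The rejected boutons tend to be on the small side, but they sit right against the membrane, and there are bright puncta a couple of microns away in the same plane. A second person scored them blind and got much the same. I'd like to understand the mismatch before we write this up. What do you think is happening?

My best bet is that your gephyrin criterion is rejecting real somatic synapses. Bright puncta nearby argue against poor penetration, and the blind rescore against scoring error. In order of likelihood:

1. Somatic PV synapses lack detectable gephyrin more often than dendritic ones, plausibly enough to explain much of your missing third. Boutons without it also tend to be small, like your rejects. The protein may be scarce rather than absent, so reimage with more signal, but define synapses by a presynaptic marker apposed to GABA-A receptor alpha1 or gamma2. Neuroligin 2 is another option.
2. Somatic boutons contain several release sites, through multiple active zones or multivesicular release. In that case both counts are right, and you should report them as different quantities.
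3. Quantal estimates depend on location. Dendritic filtering can distort N, making the dendritic agreement partly fortuitous. Check the confidence intervals, and whether the mismatch tracks rise time.

First, add the rejected boutons back for all fourteen pairs. If the somatic gap closes pair by pair, that favors the first explanation, though it doesn't prove those boutons release. A remaining shortfall points to the second. Then restain your pairs, or stain spare, identically fixed slices, for Syt2, gephyrin and alpha1. Count boutons with receptor but no gephyrin separately on somata and dendrites, checking in 3D that the receptor lies on the target cell, since a touching bouton may synapse on a neighbor. Receptor staining can miss synapses too, so correlative serial EM on one or two new pairs is the best check in each compartment.

In the paper, give receptor-confirmed contacts (gephyrin-confirmed if you can't restain) and total appositions as lower and upper estimates of synaptic contacts, separately for soma and dendrites.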